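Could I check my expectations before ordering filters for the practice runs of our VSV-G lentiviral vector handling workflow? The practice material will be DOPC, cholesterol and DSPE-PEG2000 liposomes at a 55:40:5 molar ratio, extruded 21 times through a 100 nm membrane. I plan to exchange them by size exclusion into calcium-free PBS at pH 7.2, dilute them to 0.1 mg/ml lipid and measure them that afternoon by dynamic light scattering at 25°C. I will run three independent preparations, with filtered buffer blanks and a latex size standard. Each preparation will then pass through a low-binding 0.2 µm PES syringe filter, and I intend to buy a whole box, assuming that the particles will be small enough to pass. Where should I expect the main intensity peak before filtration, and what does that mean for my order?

The extrusion membrane largely sets the size here, and your lipids are well suited to it. DOPC is fluid at room temperature, and 21 passes should give a narrow population. Vesicles deform as they cross the pores, so they often emerge slightly larger than the nominal diameter. The PEG layer adds several nanometres to the hydrodynamic size, and intensity weighting favours the larger particles, so a reading somewhat above 100 nm would be normal.

Could anything push them towards 200 nm? Aggregation is the obvious candidate, but 5% PEG lipid keeps the surfaces apart even when PBS screens their charge. There is no calcium to bridge them, and you are measuring a dilute sample the same day. Cholesterol at 40% is within what a DOPC bilayer accommodates, so I would not expect crystals. That proportion of PEG lipid should also stay in the bilayer without forming an appreciable population of micelles.

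The measurement should be straightforward too. At 0.1 mg/ml, vesicles of this size should scatter enough light without troublesome multiple scattering. Your blanks will reveal dust in the buffer, the latex will check the instrument, and three preparations will show whether one extrusion went badly.

Real vector is less accommodating, because it carries envelope protein and often arrives with aggregates and cell debris that can be lost on a filter. But your order is for practice runs with clean, flexible, PEG-coated liposomes, which have little reason to stick to low-binding PES and bring very little material to clog it.

I would expect a single main intensity peak at about 110 to 140 nm, most likely near 120 to 130 nm, with a polydispersity index around 0.1 or below. I am quite confident that the great majority will pass a 0.2 µm filter with little change in the peak. Go ahead and order the box.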